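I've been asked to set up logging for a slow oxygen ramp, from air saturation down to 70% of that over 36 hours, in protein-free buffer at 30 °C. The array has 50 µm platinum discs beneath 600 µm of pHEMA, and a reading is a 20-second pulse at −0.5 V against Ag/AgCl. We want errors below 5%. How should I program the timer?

My first thought is to wait a few minutes for oxygen to diffuse back, then read again. But these readings aren't passive: each runs chemistry inside the device that I need to stay constant. If a little of the effect persists every time, the calibration moves with use, and waiting out the temporary disturbance won't protect it.

I couldn't deduce the direction, and would have guessed downward. In fact these electrodes gain current magnitude, roughly 65% in a day at 2-minute spacing and 3% at hourly spacing, possibly because reaction intermediates modify the gel. A gain like that could hide my whole ramp, or make oxygen appear to rise.

So I need a pulse allowance. The minimum interval is kT/E, with k about 0.1% per pulse, T equal to 2,160 minutes and E equal to 5%. That gives 43 minutes. Hourly readings should cost about 3.6%, and suit a coating that takes some 37 minutes to reach 90% of a step.

Since k is rough, I'll first hold three sensors at constant oxygen and temperature on that schedule for 36 hours, and lengthen it if they drift or diverge too much. I'll set the timer to 60 minutes and bracket the ramp with air-saturated readings.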